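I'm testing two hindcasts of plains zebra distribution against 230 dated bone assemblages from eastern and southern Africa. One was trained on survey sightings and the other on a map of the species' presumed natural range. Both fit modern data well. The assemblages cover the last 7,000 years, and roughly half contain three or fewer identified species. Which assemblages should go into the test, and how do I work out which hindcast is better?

Start with all of them, then remove species-poor ones gradually to find out whether the winner changes.

You might expect better discrimination from rich assemblages, since a short list can easily miss zebra. However, rich sites can be concentrated where a model predicts good habitat, whether or not they contain zebra. The absences you keep are then more often scored as false positives, and the presences you keep are more often hits. Specificity, the true skill statistic (TSS) and AUC can all slip while sensitivity and precision improve. That alone condemns neither model nor filter.

Here is the workflow.

1. Check the sources of your natural range map, because any fossils behind it are not independent tests.
2. Choose both thresholds from modern data only. Match each assemblage to all time slices within its dating interval.
3. Ask whether rich absences are predicted suitable more often than poor absences. If so, filtering will reduce specificity. The same excess among presences will increase sensitivity. Do look, because the pattern has little testing behind it, and without that link specificity could benefit.
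4. After scoring the whole set, move the minimum up in single steps to around five or ten species. Quit earlier if either presences or absences get sparse. List their numbers and the prevalence at every step.
5. Call hits a, false alarms b, misses c and correct absences d. Alongside AUC, calculate sensitivity = a/(a+c), specificity = d/(b+d), TSS = sensitivity + specificity − 1, precision = a/(a+b), Sørensen = 2a/(2a+b+c) and F2 = 5a/(5a+b+4c).
6. Compare the hindcasts only at matching minimums, since greater prevalence flatters precision, Sørensen and F2. Look for a consistent leader.
7. Emphasise sensitivity, F2 and Sørensen, because no fossil absence is secure. A broad natural range may buy sensitivity at the cost of specificity, so review modern fit, fossil TSS and AUC, and what a zebra-everywhere map would score.

Even before filtering, be prepared for fossil scores well below your modern ones.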